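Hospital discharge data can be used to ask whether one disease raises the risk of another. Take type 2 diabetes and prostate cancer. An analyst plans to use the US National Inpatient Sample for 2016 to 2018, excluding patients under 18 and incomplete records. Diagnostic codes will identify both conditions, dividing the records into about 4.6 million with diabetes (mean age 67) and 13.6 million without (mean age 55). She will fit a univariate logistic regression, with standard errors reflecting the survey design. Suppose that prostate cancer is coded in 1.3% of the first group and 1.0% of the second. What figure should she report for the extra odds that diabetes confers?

The crude odds ratio is (0.013/0.987) divided by (0.010/0.990), or about 1.30. Survey-based standard errors describe its precision, but do nothing to make the groups comparable.

Age could easily supply that 30% excess. Prostate cancer is rare before 50 and rises steeply afterwards, so a twelve-year gap in mean age could produce very roughly a 1.5-fold to twofold difference without any effect of diabetes.

Sex matters too, because women have not been excluded and childbirth admissions fall overwhelmingly in the group without diabetes. If, for illustration, men made up 52% of one group and 40% of the other, identical prevalence among men would give a ratio of 1.3.

Finally, these records describe admissions, without establishing which disease came first. Patients without diabetes are in hospital for other reasons, including cancer, which can distort even an adjusted comparison.

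She should therefore report no figure as the extra odds that diabetes confers. The value 1.30 is only a crude association among discharges. Restricting to men and adjusting flexibly for age, along with race and relevant comorbidities, will probably remove the excess and may well reverse it. Estimating an effect on risk requires a cohort followed for new prostate cancer diagnoses.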